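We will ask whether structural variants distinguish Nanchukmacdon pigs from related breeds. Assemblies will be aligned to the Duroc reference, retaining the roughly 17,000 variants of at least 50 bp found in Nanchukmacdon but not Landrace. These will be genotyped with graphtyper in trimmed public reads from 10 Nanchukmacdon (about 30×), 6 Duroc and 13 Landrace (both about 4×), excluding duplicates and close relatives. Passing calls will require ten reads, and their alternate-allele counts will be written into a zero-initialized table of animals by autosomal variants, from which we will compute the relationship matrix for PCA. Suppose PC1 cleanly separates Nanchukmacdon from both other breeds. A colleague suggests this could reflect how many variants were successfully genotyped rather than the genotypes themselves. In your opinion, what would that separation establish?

The place to look is what happens to a call that fails. In a zero-initialized table it stays zero, which is also the code for a confidently homozygous reference animal. That would matter little if failures were rare and evenly spread, but your ten-read threshold lies between the two sequencing depths. On a rough Poisson estimate, nearly every site reaches ten reads at 30×, whereas only about 1% do at 4×. Even if counting reads across both breakpoints doubled the effective depth, roughly 70% would fail.

The Duroc and Landrace rows will therefore be mostly zeros whatever those animals carry, while the Nanchukmacdon rows will contain many ones and twos. That contrast runs in the same direction across thousands of variants and should dominate PC1. Ten Landrace sequenced at 30× would probably separate from Landrace sequenced at 4× in the same way.

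Variant selection pushes in that direction too. You chose variants present in the Nanchukmacdon assembly and absent from the Landrace assembly and Duroc reference, so some separation is favoured even with perfect genotyping. Absence from one assembly does not mean absence from a breed, however, and the shared variants that would show this are just what the depth filter hides.

Your colleague is right, and the separation would establish essentially nothing about breed differences, although these may well exist. Code failed calls as missing and plot PC1 against each animal's call rate. Then downsample Nanchukmacdon to 4× and rerun the unchanged pipeline, where I expect them to collapse towards the other breeds. For the real comparison, use genotype likelihoods at matched depth without the ten-read cutoff, or obtain deeper Duroc and Landrace data, since mean imputation cannot rescue such sparse calls. Use variants discovered in all three breeds if you want to claim general differentiation.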